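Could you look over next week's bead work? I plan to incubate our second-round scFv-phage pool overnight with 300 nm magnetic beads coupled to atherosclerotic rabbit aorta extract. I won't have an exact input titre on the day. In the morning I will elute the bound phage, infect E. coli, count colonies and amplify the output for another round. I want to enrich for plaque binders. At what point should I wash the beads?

Wash as soon as binding is finished, as in any panning round.

There is a reason to postpone washing these beads when individual, untitred clones are stained with anti-pVIII for flow cytometry. In that assay, spinning before the antibody raises nonspecific fluorescence at high titre, and a good producer can pass for a binder. The antibody therefore goes in with the free phage still present.

Your phage, however, are going to be eluted and grown. Nothing is stained, so there is no fluorescence to distort. Any unbound phage left in the tube can infect the bacteria along with the binders and dilute your enrichment.

1. Save a little of the input for titring.
2. After the overnight incubation, collect the beads and discard the liquid.
3. Wash repeatedly at your normal panning stringency, resuspending fully each time.
4. Elute, and infect the E. coli.
5. Plate dilutions to count the output, and compare it with the input.

Keep your usual thorough washes before elution, and amplify what you recover for the next round.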